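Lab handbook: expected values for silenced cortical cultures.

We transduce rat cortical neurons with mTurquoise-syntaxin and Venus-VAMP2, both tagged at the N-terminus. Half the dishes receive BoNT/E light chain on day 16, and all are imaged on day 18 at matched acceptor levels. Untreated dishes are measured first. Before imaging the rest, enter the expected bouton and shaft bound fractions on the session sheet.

1. Enter near background for shafts, because their post-fusion cis complexes clear while exocytosis is blocked.
2. Subtract adjacent shaft binding from untreated bouton binding, because this isolates the bouton-specific pool.
3. Enter that difference plus several points for boutons, usually around 15%. Zero would be wrong because syntaxin and VAMP2 stay associated after SNAP-25 cleavage, probably as binary complexes promoted by the active zone.
4. Verify cleavage by immunostaining and shaft signal loss, because hotspots remain even when the treatment works fully.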